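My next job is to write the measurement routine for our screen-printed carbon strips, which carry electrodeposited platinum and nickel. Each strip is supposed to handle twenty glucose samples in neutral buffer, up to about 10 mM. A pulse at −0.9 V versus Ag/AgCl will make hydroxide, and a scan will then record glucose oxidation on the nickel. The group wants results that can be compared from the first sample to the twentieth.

Most people would just loop the pulse and scan, trusting the pulse to refresh the strip. I can't count on that. Nickel-rich Pt/Ni on laser-made carbon nanofibers loses current over repeated scans at 10 mM glucose in spite of the pulse. There, the remedy is to spend 60 s at −0.2 V after each scan and then change the solution, which works better than 0 or +0.2 V.

Our strips are built differently, so that gives me a reason to check and a candidate setting. I'll condition replicate strips and measure 10 mM glucose repeatedly, in a fresh drop each time. After every scan, and before the drop is changed, separate sets will get 60 s at open circuit, −0.4, −0.2 or 0 V. I'll compare raw oxidation currents against scan number, because a peak ratio could disguise a loss.

A brief anodic pulse is the usual cleaning where platinum or gold oxidizes the glucose, but ours relies on nickel, so I'll reserve that for the case where all four drift. The routine gets whichever setting drifts least, with no applied hold if open circuit does equally well.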